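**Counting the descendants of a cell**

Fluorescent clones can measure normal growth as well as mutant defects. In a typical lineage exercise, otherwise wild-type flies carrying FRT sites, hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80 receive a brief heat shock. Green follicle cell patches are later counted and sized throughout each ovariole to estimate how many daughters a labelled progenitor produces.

Such patches arise when recombination leaves a cell without Gal80, allowing its descendants to express GFP. From stage 6, however, unrelated cells can also fluoresce, probably because actin-Gal4 escapes repression, distorting clone numbers and sizes. Evidence is sparse, so inspect matched flies lacking FLP. Count before stage 6, or obtain final sizes using loss of a Gal4-independent nuclear marker. Because mechanical damage can imitate that loss, dissect gently, postpone pipetting until after fixation, seek twin spots, and compare with identically prepared ovaries in which clones cannot arise.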